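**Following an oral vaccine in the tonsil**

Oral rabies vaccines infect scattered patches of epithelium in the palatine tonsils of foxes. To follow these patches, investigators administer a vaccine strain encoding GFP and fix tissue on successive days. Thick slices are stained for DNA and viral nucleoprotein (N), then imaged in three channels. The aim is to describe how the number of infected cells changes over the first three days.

Infection is defined by N staining. Locate foci in that channel, count nucleated cells whose cytoplasmic signal exceeds negative controls, and divide by the entire volume examined. Record GFP as an additional property of each counted cell.

This order matters because the markers, which overlap on day 1, separate from day 2 onward. Nucleoprotein accumulates, yet some intensely stained cells lack green fluorescence. A GFP requirement consequently undercounts the later days and exaggerates any decline. The shortfall remains unquantified and should be measured at every time point.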